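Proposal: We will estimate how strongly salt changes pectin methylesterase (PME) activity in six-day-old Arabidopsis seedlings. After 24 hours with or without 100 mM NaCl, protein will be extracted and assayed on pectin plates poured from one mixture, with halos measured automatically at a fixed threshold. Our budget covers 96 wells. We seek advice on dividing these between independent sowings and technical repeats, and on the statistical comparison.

Review: Subjective scoring of halo edges would ordinarily concern me, but the fixed automatic threshold removes it. The allocation depends on an earlier matter, which is that the experimental variable has been made constant by the time the reaction starts. If a regulator acts only while it surrounds an enzyme, a uniform assay abolishes its effect. That is a bias, and replication merely narrows the error bars around the biased value.

The regulator here is salt, and the single gel mixture gives both groups the same exposure to it. Any division of the 96 wells would yield an estimate near zero, and the budget would go on an apparent refutation of a real response. Salt probably stimulates the PME that seedlings already contain, leaving the extractable amount unchanged.

I recommend four sowings, each supplying a treated and a control extract made with 500 mM KCl instead of NaCl. Put all eight extracts on two gel types, one unsupplemented and one with 100 mM added NaCl. Three wells of 5 µg protein and one boiled control per extract and gel type, all at equal volume, use 64 wells. Average the technical repeats, then estimate direct activation from paired differences between gels within each extract, allowing for sowing. Report treated versus control on plain gel separately, as extractable activity. Spend the remaining 32 wells on an intermediate salt dose. Because plates alone cannot show what happens in the seedling, reserve tissue from every sowing for wall dot blots with 2F4, and compare de-esterified pectin at 5 µg sugar per spot.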